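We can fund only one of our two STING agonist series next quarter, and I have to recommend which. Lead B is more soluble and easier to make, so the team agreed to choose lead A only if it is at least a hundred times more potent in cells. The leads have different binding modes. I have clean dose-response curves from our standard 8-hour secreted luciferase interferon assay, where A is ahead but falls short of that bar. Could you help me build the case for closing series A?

Hold the recommendation until you know whether it survives a later readout. Your rule treats the potency ratio as fixed, yet with a reporter that accumulates, a slow compound's EC50 can continue downward long after a fast compound's has nearly come to rest. The ratio can change by tens of times within a day. If A is slower, it could clear your bar comfortably at 24 hours. If B is slower, A's lead will shrink. Clean 8-hour curves cannot distinguish these outcomes, and the evidence is too limited to predict them from binding mode.

First, and most important, titrate both leads fully for 8-hour and 24-hour readings, keeping cells, medium and solvent the same. Dilute far enough to follow a 100-fold gain in potency, and verify both plateaus at the earlier reading.

Second, work out A's advantage at each time as R(t) = EC50_B(t) / EC50_A(t). Find each lead's shift, S = EC50(8 h) / EC50(24 h). The advantage is multiplied by S_A / S_B between readings. Using independent experiments, test on a log scale whether that multiplier differs from one. If it does, include further times to find out whether the advantage stabilizes.

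Third, treat cells with each lead at its own EC80, writing down the time used to define it. Measure STING phosphorylation relative to a loading control at, say, 0.5, 1, 2, 4 and 6 hours. Do not count a delay as a flaw in the scaffold, because a much lower concentration alone may slow binding or uptake.

Finally, apply your rule. If the shifts are similar, use one ratio for the tested window. Otherwise, show the team each ratio beside its time, with none singled out as the real one. If A misses the bar throughout, your case for B stands for that window. If A crosses it, the rule cannot decide until the team specifies which exposure duration matters for the intended use.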